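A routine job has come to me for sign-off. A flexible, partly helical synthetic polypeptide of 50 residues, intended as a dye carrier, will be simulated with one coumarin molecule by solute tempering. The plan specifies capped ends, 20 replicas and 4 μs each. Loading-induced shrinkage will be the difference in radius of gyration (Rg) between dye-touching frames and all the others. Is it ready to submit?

I pause at "all the others". That control is defined by an outcome of the run. Whenever a process picks its own cases, what it passes over may be unusual too, particularly if the two groups trade members slowly.

If the dye lingers on collapsed coils, my supposedly empty carrier could be too open, and we'd report shrinkage that loading never caused.

With disordered proteins, unbound frames can exceed the ligand-free Rg by around 1 Å while looking converged, which can account for all the apparent compaction. Selective capture is probably responsible. I can't assume that size or sign for this polymer, so I need to measure it.

Before signing, I'll add a dye-free simulation with identical force field, box and ladder, at 4 μs per replica. Shrinkage will be bound Rg against that run, with blocking errors added in quadrature. Comparing the non-touching frames with it should show whether the original control was skewed. I'll also compare joint distributions of Rg and helicity, since a constant mean could conceal a larger compact helical population.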